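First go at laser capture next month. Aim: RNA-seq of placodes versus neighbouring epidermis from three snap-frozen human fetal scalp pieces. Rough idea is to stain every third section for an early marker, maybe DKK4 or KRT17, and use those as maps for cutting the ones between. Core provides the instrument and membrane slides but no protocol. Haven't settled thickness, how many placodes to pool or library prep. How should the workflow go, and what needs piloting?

Your mapping plan is workable, but placodes span only a few sections, so use the maps to find candidates and confirm each by morphology before cutting. I'd swap both markers, though. DKK4 is strong in mouse placodes but essentially undetectable in sections of uncultured human fetal skin, so your maps would probably be blank. KRT17 isn't enriched in human placodes and also labels periderm. I'd map with a quick P-cadherin or LEF1 immunostain, or an EDAR in situ. Check fetal age first, since scalp placodes appear around week 12 and older scalp will contain mostly pegs and follicles.

Embed in OCT without thawing and cut 10 µm serial sections perpendicular to the surface. Put maps on glass and the rest on UV-treated membrane slides, stored dry at -80°C. Working one slide at a time, fix in cold 70% ethanol for a minute, remove OCT with brief dips in 50%, and stain for 30 seconds in 1% alcoholic cresyl violet. Dehydrate to 100%, air dry and capture within about 30 minutes.

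Start with 30 to 50 placode profiles per specimen, aiming for 500 to 1,000 cells. Collect a matching area of basal epidermis from the same sections, at least 50 to 100 µm away, because including extra suprabasal cells would swamp the comparison with differentiation genes. Photograph each cut and avoid the dermal condensate.

Lyse promptly, extract with PicoPure or RNeasy Micro, and include DNase. I'd use a random-primed kit such as SMARTer Stranded Total RNA-Seq Pico, which tolerates degradation, at around 30 million read pairs per library. Oligo-dT SMART-Seq is a good alternative if RIN stays above about 7. Keep specimens separate and analyse them as pairs, remembering that three pieces from one donor are one biological replicate.

Pilot RNA quality first, comparing a fresh section from each block with one stained and left out for 30 minutes. Ideally, DV200 should stay above 50%. Then test map alignment and take pools of 10, 30 and 50 profiles through qPCR for EDAR enrichment and COL1A2 contamination, making one trial library pair. Few or no DKK4 reads won't mean you missed the placodes if EDAR, FGF20 and SHH are enriched. Inspect the caps after cutting, as static easily steals pieces.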